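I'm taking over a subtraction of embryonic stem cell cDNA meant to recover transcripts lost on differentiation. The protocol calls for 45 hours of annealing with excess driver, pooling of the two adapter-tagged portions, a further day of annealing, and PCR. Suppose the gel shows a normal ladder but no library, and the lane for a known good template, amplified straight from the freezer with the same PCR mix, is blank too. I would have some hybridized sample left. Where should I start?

A library appears on the gel only if two things happen: strands with different adapters pair after pooling, and the PCR copies them. A blank lane could reflect a failure of either.

The long first incubation makes me think of PEG. In embryonic stem cell subtractions, more than about 18 hours in the first step leaves no amplifiable library if PEG remains at 5%, and the remedy is to raise it to 15% at pooling. I would look there if the positive control amplified and the library didn't.

Here, though, the good template also fails, and it never went through hybridization. Neither annealing time nor PEG in the subtraction can account for that lane. Until the PCR works, the empty library lane tells me nothing about the subtraction.

I'll troubleshoot in the ordinary way, checking the cycler program and making a fresh mix with reliable polymerase, primers, nucleotides and buffer. I'll test it on the good template and a water blank while saving the hybridized sample. As soon as the control amplifies, I'll rerun the library PCR.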